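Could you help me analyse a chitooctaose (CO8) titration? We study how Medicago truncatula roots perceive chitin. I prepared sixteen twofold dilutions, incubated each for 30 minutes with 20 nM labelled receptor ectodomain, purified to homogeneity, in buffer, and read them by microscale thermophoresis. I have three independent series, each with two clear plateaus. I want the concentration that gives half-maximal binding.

You can fit these data against the concentrations you pipetted. Applied CO8 doses become misleading around living roots, whose chitinases can remove about half within 10 minutes. Root sensitivity assays therefore call for the inhibitor acetazolamide before and during exposure. Your tubes hold purified receptor in buffer, with no tissue to supply chitinases, so the standard analysis applies and no inhibitor is needed.

1. Inspect the capillary scans and traces for sticking, aggregation and uneven starting fluorescence.
2. Calculate normalised fluorescence over the same time window for every sample.
3. Plot it against final CO8 concentration, allowing for dilution on mixing with protein.
4. Fit signal = free + (bound − free) × L/(Kd + L), where L is the CO8 concentration. If Kd is not well above your 20 nM receptor concentration, use the quadratic binding equation.
5. Check the residuals, and report Kd with its spread across the three series.

Kd is the free CO8 concentration that half saturates the isolated ectodomain, so state the buffer and temperature alongside it.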